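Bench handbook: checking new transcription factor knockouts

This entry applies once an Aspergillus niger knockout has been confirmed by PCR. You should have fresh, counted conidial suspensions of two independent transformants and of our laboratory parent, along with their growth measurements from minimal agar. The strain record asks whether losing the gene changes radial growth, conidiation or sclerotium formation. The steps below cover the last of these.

1. Set aside separate plates for this trait. The parent ordinarily lacks sclerotia, so growth plates cannot expose their loss.
2. Pour malt extract agar with 1% (v/v) Triton X-100, which brings them out in quantity. Never substitute minimal or complete agar, where induction fails.
3. Spread 25–100 conidia per dish to obtain single-spore colonies.
4. Allow six days at 30°C for development, then count sclerotia per isolated colony under the stereomicroscope.
5. Run the parent alongside, because induction varies. Accept a knockout's zero only with a positive parent and adequate knockout growth.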